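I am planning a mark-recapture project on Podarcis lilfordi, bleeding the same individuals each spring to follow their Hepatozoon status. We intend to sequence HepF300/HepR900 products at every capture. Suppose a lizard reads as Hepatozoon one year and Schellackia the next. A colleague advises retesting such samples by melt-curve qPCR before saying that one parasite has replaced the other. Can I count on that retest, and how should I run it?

You can count on it to reveal co-infections that a single trace conceals, but it still misses some infections, so a negative will not prove clearance. Your colleague is right to advise it. A lizard with both parasites can give a clean Schellackia trace, which in your design would look like replacement. Only a few Podarcis co-infections document this, so tally your retests to see how often it turns up.

1. Enter every Schellackia or Lankesterella read as "eimeriorinid present, Hepatozoon undetermined", however good the trace and whatever the animal's history.

2. Keep using blood. Tail tips give about a third fewer Hepatozoon positives in Podarcis. Save enough for a second extraction.

3. Retest the extract with JM4_F/JM5_R. A workable setup is 2 µl of 10 ng/µl DNA per 20 µl reaction, plasmid standards of 5 to 500,000 copies and a cutoff at cycle 35. Include a blank and a known Hepatozoon positive.

4. Locate the Hepatozoon melt peak, near 81°C, with your own standard. Mixed infections add a peak roughly 1–2.5°C higher, which you should verify by sequencing. Do not score from amplification alone, since Schellackia could be responsible.

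5. Run all the other captures through qPCR as well. The conventional PCR misses about a quarter of the Hepatozoon infections that qPCR finds in these lizards.

6. Leave mixed samples out of any intensity estimates, because both products fluoresce.

7. For each spring, with P positives and U unresolved among N lizards, report detected prevalence as P/N to (P+U)/N.

8. Decide each apparent replacement from the retest. If the Hepatozoon peak or sequence appears, record a co-infection. If neither appears and the controls work, test a second extract, since one can miss a light infection. Score a co-infection if that extract is positive, and enter "Hepatozoon not detected" for that spring if it is negative too.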